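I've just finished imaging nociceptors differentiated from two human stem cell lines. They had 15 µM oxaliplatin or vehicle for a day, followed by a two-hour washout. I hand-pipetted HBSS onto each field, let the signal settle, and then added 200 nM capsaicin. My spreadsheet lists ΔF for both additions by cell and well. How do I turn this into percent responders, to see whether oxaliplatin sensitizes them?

Start by plotting HBSS amplitudes by treatment. Even after washout, oxaliplatin-treated neurons can respond mechanically to an addition, producing a tail of large values. A threshold calculated freely from those values would discard true capsaicin responses and could erase or invert sensitization.

The key is to limit how high that threshold can go. Pool your vehicle wells' HBSS data and choose one maximum, C, above the noise yet below convincing capsaicin peaks. Lock it before comparing responder percentages, and use it only for recordings with matching acquisition settings.

For each well, calculate the HBSS mean + 3 SD from all cells. If that exceeds C, replace it with C. Count the cells whose capsaicin ΔF passes the result. Beside that percentage, report the percentage whose HBSS ΔF passes C, which captures mechanical sensitivity.

Some capsaicin positives may still be mechanical, so also compare HBSS-negative cells, bearing the selection in mind, and run antagonist controls. Finally, try several reasonable values of C, since the approach has limited validation and can overcount in noisy wells.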